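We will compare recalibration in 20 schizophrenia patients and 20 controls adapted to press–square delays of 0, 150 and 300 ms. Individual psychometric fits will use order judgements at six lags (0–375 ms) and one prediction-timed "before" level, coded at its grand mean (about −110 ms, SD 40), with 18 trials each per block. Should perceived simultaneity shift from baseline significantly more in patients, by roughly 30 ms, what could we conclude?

The point needing scrutiny is the "before" level, because its true timing depends on each participant's pressing, while the fit places it at −110 ms for everyone. Someone whose stimuli actually averaged −70 ms would have that point misplaced by 40 ms, which could alter the fitted slope and midpoint.

That error is diluted, however. The point is one of seven and should usually lie towards the tail of the curve, while the six accurately timed lags largely locate the midpoint. As a rough estimate, a 40 ms miscoding would move perceived simultaneity by 5–10 ms, somewhat more for shallow curves or midpoints near zero. Recalibration is also a within-person difference, so a stable timing error partly cancels. Producing a 30 ms group difference would require systematic miscoding of roughly 100 ms or more, differing by both group and block. That is implausible with an overall SD of 40 ms, and refitting with logged timings would readily confirm it.

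The result would therefore support greater recalibration of perceived action–outcome timing in these patients, by about 30 ms, reported with its confidence interval. The grand-mean coding is unlikely to explain it. The finding would fit more malleable sensorimotor timing in schizophrenia, although order judgements alone cannot separate a perceptual shift from a shifted decision criterion, and the design would not establish whether illness or medication is responsible.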